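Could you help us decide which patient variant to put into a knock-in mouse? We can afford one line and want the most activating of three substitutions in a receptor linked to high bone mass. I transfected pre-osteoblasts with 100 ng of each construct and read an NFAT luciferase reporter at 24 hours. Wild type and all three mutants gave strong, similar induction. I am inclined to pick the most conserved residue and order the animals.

Hold the order, because that assay may be unable to rank them. By 24 hours, overexpressed receptors can all saturate the response, concealing differences of around threefold. Repeat with lysis about 9 hours after transfection, a provisional starting point, or titrate upward in doublings from 6 ng at 24 hours, keeping total DNA fixed. Divide each signal by its matched neutral control, then each mutant's induction by wild type's. Choose your mouse from conditions where responses are above baseline and still climbing, and where a blot shows equal protein.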